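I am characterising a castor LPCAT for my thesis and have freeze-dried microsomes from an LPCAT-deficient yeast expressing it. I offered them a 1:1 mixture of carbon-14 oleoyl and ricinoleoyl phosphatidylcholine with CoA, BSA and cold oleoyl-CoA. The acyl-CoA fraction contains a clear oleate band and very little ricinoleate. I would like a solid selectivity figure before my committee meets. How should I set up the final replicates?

Set them up to measure free fatty acids as well, because that faint band is expected even from an enzyme that favours ricinoleate. Thioesterases in yeast membranes destroy ricinoleoyl-CoA about fivefold faster than oleoyl-CoA. BSA widens the gap by protecting oleoyl-CoA, and your cold carrier cannot close it. Almost all the released ricinoleate ends up in chloroform as the free acid.

1. Confirm the instability by incubating each CoA ester with empty-vector microsomes at your usual BSA concentration.
2. Deliver 9 nmol of labelled phosphatidylcholine to dried microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol cold oleoyl-CoA in 100 µl phosphate buffer at pH 7.2. Hold at 30 °C for one hour.
3. Prepare matching empty-vector tubes, plus enzyme tubes containing DTNB in excess over all free thiols, including the added CoA.
4. Stop with acetic acid and chloroform/methanol. Retain both phases and the BSA precipitate, where most acyl-CoA sits.
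5. Resolve the chloroform phase by TLC and count free oleic and ricinoleic acids separately.
6. Give the aqueous phase and precipitate three chloroform washes. Saponify, acidify, extract, and resolve and count the fatty acids.
7. Calculate each transfer as (acyl-CoA dpm + free acid dpm − combined empty-vector dpm) / specific radioactivity. Divide the ricinoleate value by the oleate value to obtain selectivity.

Check the DTNB tubes before trusting that ratio. With CoA scavenged, both products should drop to traces, and persistent free acid would point to a phospholipase. A tube without added CoA is no substitute, because CoA regenerated from the carrier sustains about half the release.

Expect the totals to favour ricinoleate severalfold, although your own measurements must decide. Tell your committee that the ricinoleoyl-CoA intermediate is inferred from CoA dependence and its rapid hydrolysis.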